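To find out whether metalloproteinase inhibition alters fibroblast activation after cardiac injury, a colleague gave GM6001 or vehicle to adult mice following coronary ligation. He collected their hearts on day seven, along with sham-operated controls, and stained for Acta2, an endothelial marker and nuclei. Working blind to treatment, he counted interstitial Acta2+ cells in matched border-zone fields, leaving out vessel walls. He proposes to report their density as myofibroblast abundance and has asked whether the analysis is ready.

Counts like these arise when injury prompts cells outside vessel walls to make α-smooth muscle actin. In an infarcted adult mammalian heart, those cells are predominantly activated fibroblasts, so their density is a useful measure of the myofibroblast response.

That link fails in adult zebrafish after ventricular resection. Their fibroblasts switch on postnb and fn1a/b with no detectable gain in acta2, and the additional interstitial Acta2+ cells seen in the first week of GM6001 treatment lack a col1a2 fibroblast reporter. In that setting, counts would support neither "activated fibroblasts" nor "myofibroblast-like cells".

His animals are adult mice, however, and using the same inhibitor does not bring the zebrafish problem with it. He has also dealt with the main competing signal by leaving out vascular smooth muscle.

He should go ahead as planned. For each mouse, he should divide the interstitial Acta2+ count by the tissue area examined, then compare groups with the animal as the unit of replication. He can report the result as border-zone myofibroblast density.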